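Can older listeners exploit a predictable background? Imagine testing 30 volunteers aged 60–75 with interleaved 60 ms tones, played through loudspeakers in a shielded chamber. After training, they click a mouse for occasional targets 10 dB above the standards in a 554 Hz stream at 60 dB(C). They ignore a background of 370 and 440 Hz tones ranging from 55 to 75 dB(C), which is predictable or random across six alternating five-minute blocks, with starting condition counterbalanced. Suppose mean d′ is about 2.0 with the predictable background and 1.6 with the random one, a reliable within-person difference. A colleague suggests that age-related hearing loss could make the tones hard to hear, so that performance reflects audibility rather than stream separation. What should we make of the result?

We would expect age-related loss mainly at high frequencies, whereas these tones lie between 370 and 554 Hz. Typical thresholds there at this age leave even the 55 dB tones a few tens of decibels above audibility, and a d′ of 1.6 shows that listeners detect targets quite well in the harder condition. Moreover, each person hears the same frequencies and level range in both conditions, so any hearing loss is shared across the comparison. It might lower someone's overall score, but it would not create the advantage. We can conclude that older listeners do exploit a predictable background to follow the target stream, gaining about 0.4 in d′.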